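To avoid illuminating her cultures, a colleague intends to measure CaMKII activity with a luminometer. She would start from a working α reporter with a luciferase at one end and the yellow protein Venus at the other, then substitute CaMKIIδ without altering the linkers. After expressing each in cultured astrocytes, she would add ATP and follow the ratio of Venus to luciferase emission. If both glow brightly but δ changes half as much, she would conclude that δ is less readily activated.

Bright emission shows that the luciferase works, but fragments and incomplete complexes can glow too. CaMKII subunits prolong their activity by phosphorylating their neighbours, so the proposal needs evidence that the new reporter is whole and assembled.

The fluorescent sensor Green Camuiβ gives a large proportion of undersized species in cleared HEK293 lysate, although the identical layout on α runs at full size. That does not tell us how a luminescent δ reporter behaves in astrocytes. If it does likewise, however, she could mistake a property of the construct for a property of δ. She should proceed as follows.

1. Express the δ reporter, δ tagged only with Venus, and Venus-tagged α in separate astrocyte cultures. The singly tagged δ is the essential comparison, because it shows how that isoform behaves without the full design. The α protein marks complete complexes.

2. Sonicate in Tris-buffered saline and spin at 70,000 r.p.m. for 10 minutes in a TLA110 rotor, keeping both fractions.

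3. Load 20 µl of each supernatant onto a Superose 6 10/300 size-exclusion column at 0.4 ml/min, exciting Venus directly for detection. Smaller species elute later.

4. Run supernatants and pellets on a denaturing gel and probe for the tags. Read this first. If there are fragments, address cleavage and start again.

5. If most protein is in the pellet, or both δ constructs elute late, change the extraction before faulting the design. Test untagged δ too, locating it in column fractions with a CaMKII antibody.

6. If only the reporter elutes late and its chain is full length, try different linkers or tag positions first, and size the result.

When both δ constructs are intact and full size, she should calibrate with mutants lacking calmodulin binding or the phosphorylation site, and then run the ATP comparison.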